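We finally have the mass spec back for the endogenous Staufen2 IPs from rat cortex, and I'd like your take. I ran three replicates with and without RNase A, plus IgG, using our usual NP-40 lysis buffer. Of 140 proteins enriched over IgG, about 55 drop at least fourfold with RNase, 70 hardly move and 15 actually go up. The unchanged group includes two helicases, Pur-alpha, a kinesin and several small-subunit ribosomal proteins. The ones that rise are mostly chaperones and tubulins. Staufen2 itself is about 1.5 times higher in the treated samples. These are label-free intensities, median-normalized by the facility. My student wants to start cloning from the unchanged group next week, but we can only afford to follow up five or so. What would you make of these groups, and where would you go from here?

I'd renormalize to Staufen2 before cloning anything. Median normalization assumes most proteins stay constant, so losing many with RNase can inflate the rest, which may explain the bait's 1.5-fold rise. Relative to bait, an apparently unchanged protein has fallen by about a third.

The 55 that drop are good candidates for RNA-dependent partners. The unchanged 70 probably mix protein contacts with complexes whose RNA survived. RNase A cuts duplex RNA poorly at physiological salt, and Staufen2 binds duplexes. The ribosomal proteins and Pur-alpha also suggest intact granules, whose packing may shield RNA until high salt loosens it. I'd set aside the chaperones and tubulins, whose rise probably reflects normalization or sticking to destabilized complexes.

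Ask the facility for unnormalized intensities, calculate each protein's ratio to Staufen2 per replicate, and rank by retention, consistency, abundance and enrichment over IgG. Then spend next week on one IP comparing no enzyme, RNase A and Benzonase (250 U/mL with 2 mM magnesium chloride, no EDTA). Run the no-enzyme and RNase A pair at 150, 450 and 600 mM NaCl. Digest on washed beads for 30 minutes at room temperature, blot for candidates, and check residual 18S and a known target by RT-qPCR. Judge each candidate at the highest salt where it stays bound without enzyme.

Clone the best five survivors. The kinesin is my provisional first choice, followed by the helicases if they hold, then strong hits without RNA-binding domains. Direct binding will still need testing with purified proteins.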